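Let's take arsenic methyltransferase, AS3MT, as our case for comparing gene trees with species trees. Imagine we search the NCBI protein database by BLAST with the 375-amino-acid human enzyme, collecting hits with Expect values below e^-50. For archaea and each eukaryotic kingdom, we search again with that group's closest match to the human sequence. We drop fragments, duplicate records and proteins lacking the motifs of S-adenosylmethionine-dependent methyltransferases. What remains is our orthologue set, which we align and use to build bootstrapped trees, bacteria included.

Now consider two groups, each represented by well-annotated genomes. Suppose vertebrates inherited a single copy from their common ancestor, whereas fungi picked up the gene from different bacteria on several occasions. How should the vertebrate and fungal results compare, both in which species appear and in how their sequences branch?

I start from what each history leaves behind. Vertical inheritance makes a gene tree track the species tree, while separate acquisitions attach each recipient lineage to its own donor. Then I ask what each search and filtering step does besides its intended job.

The cut-off removes unrelated methyltransferases, but it can also remove true, divergent AS3MTs. Vertebrate copies should pass comfortably. For the others, I roughly estimate that 35 to 40 percent identity over most of the protein is needed, which many microbial homologues reach and some do not. Searching again with a fungal sequence widens the net, although it favours that sequence's own donor family. To erase the contrast, the two searches would have to miss every fungal acquisition but one, or nearly all the bacteria separating them. With an enzyme this conserved, I think undercounting transfers is much likelier than losing the pattern. I would still check a particular absence with a looser search of that genome.

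The cleanup has side effects too. Dropping fragments can remove a species with a broken gene model, but that should be rare in well-annotated genomes. Removing duplicate records can leave splice isoforms that resemble extra copies, though these cluster together and map to one locus. The motif filter cannot establish orthology by itself, but the strict threshold already excludes most other methyltransferases. None of these steps should create well-supported groupings of fungi with different bacteria.

I therefore expect AS3MT in nearly all the vertebrates, usually as one gene each, forming a single clade that broadly follows vertebrate relationships. Fungal occurrence should be patchy, with the gene present in some lineages and missing from their relatives. The fungal sequences should fall into several separate clades, each beside or within a different bacterial group, although species descended from any one recipient may still branch in the expected order. That branching is the stronger evidence of transfer, since gene loss alone can produce patchiness.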